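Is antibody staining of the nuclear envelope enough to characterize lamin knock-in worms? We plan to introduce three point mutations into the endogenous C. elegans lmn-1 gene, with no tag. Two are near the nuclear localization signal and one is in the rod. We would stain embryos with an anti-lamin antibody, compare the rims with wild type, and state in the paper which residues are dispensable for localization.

Staining is a suitable readout, but a rim alone won't support "dispensable". Worm lamin ends in a CaaX farnesylation motif, and that motif can compensate for a mutation. In transiently transfected human cells, a GFP-tagged fly lamin with a phosphomimetic beside its localization signal is mainly nuclear when CaaX works. When it doesn't, the mutant is predominantly cytoplasmic, although wild type still reaches the nucleus. Whether this carries over to untagged worm lamin, or to rod mutations, is an open question that your strains can answer.

1. Make wild type and all three mutants with and without a working motif, in one genetic background. Changing the motif's cysteine to serine prevents farnesylation. The strain with only that change is essential, because disabling CaaX itself weakens rim targeting. If any allele needs balancing, remember that the antibody will also see wild-type lamin, including maternal protein.

2. Stain the strains in parallel and compare the same cell type at the same stage. Check that the antibody recognizes every variant, and establish background staining so you can trust a cytoplasmic signal.

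3. Record distribution as well as rims. A workable starting point is about 200 cells per genotype, drawn from several embryos. Call each nuclear or cytoplasmic when at least 75% of its signal is there, and mixed otherwise. Two fixed developmental stages can replace the 24 and 48 h readings used after transfection. Note embryo loss, since survivors may be unrepresentative.

4. Compare each mutant with the control sharing its CaaX status, at similar lamin levels. If a difference appears only with the motif disabled, or becomes much larger, report CaaX-dependent masking and retain both strains. If not, continue with the intact allele.

Add the four motif-disabled strains to your editing plan, and write "no detected effect on localization" only for mutations that match their controls in both backgrounds.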